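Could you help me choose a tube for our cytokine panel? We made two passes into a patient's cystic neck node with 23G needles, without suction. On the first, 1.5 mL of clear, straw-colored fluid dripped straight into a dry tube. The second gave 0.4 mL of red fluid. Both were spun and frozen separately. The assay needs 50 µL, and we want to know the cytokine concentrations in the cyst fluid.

Run the clear fluid from the first pass. A second pass can be preferable when a solid node yields only microliters inside the needle, because washing that out dilutes it about a hundredfold and recovery then matters more than a little blood. Your first pass delivered 1.5 mL of undiluted fluid, so you have no such recovery problem. The red tube would only add blood to the material you want to measure. Thaw the first tube on ice, mix gently, and assay duplicates at the kit's recommended dilution with its usual standards.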